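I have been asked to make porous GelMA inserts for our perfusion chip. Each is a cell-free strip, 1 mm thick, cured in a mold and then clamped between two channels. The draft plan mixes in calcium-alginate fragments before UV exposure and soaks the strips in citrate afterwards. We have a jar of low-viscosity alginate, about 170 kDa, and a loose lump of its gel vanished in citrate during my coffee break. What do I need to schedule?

First I must shorten the chains, stirring 20 mg/mL alginate, covered, at 80 °C for three days to reach about 16 kDa. Then I will dialyze at 3.5 kDa and freeze-dry before making fragments. My vanishing lump only shows that citrate removes calcium. Inside GelMA, long chains can linger for days, probably caught in the network. Short ones should leave within 48 hours in 55 mM citrate in PBS at 37 °C. Results vary between labs, so I will image fluorescein-labeled pilot strips through their centers before and after leaching, alongside unheated-alginate controls.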